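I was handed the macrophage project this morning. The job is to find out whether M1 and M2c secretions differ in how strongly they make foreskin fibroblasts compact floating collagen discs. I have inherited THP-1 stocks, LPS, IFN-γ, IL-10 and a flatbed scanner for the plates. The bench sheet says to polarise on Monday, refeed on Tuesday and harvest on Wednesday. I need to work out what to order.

What goes down the aspirator on Tuesday? The stimuli do, which I want, because LPS/IFN-γ changes compaction by itself. But so does the early M1 output of TNF-α, IL-1β and IL-18. Wednesday's media could look alike simply because I threw away the difference.

So I will spin and freeze both days' media from three independent batches. I need assays for those three cytokines, plus IL-8, MCP-1, TGF-β, IL-12, IFN-γ and IL-10. Unless the distinguishing factors last into Wednesday, I also need recombinant proteins to copy Tuesday's average concentrations into fresh medium without the stimuli.

How will I know the copy is good? Putting the stimuli back should restore the behaviour of Tuesday's medium. I will age them for 24 hours without cells first. That makes five arms: plain medium, Tuesday's medium, stimuli, copy, and copy plus stimuli.

I will match serum, favouring 2.5%, and scan daily for three days, calculating 100 × (1 − area/initial area). Only if the add-back matches will I compare the copies, and my claim will cover just their ingredients.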